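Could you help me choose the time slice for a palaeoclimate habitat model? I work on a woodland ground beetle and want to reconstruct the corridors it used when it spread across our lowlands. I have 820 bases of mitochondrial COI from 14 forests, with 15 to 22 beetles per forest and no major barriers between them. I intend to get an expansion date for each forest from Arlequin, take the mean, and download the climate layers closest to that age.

Before downloading anything, establish whether you need one slice or two. Arlequin's spatial expansion model allows only one nonzero peak in the distribution of pairwise differences. Faced with two, its time parameter τ tends to follow the dominant one, and the fit test can still pass. Your mean could then select a climate in which nothing happened.

Overlay observed and fitted curves for every polymorphic forest. Next, pool the forests and check that the pooled peaks recur within them, since structure alone creates peaks. One consistent, well-fitted peak justifies using τ and its bootstrap interval.

If two recur, or τ forms two groups, simulate single and successive expansions in a spatial coalescent program, matching your sampling. Compare your curves with the mean and 95% envelope of 1,000 replicates each.

Date each supported peak as years = mode × g/(2μ × 820), with generation time g in years and μ per base per generation. Choose layers spanning plausible rates. Evidence for two-event dating is thin, so map haplotypes for secondary contact and check nuclear markers.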